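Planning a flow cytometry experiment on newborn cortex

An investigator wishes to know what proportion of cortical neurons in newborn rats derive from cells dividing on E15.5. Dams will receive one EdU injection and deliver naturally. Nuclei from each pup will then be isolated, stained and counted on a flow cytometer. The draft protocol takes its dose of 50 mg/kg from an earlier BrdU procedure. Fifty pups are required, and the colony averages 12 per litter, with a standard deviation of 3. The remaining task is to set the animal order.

Settle the dose before the order. EdU is more toxic than BrdU at comparable doses, and its damage can emerge over subsequent cell divisions. In rats, one injection above about 25 mg/kg can reduce the number born, so the colony mean may overstate the yield of this draft. The loss occurs during pregnancy, whichever instrument later reads the label.

1. Reduce the dose to 25 mg/kg. This is the most useful change, because 10 to 25 mg/kg has little effect on litters and still marks neurons clearly. Count the sperm-positive day as E0.5.

2. Calculate the expected litter as m = L × r, where L is the untreated mean and r is the fraction retained. At the reduced dose, begin with r near one, giving m = 12.

3. For roughly 95% assurance of N pups, find the smallest n satisfying n × m − 1.645 × s × √n ≥ N, where s is the standard deviation. Five dams give about 49 and six give about 60, so plan on six. By comparison, a hypothetical loss of a quarter of the pups would require eight dams, and a loss of half would require twelve.

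4. Order in stages, and compare the first live births with colony records.

5. Check that labeled nuclei separate from identically stained nuclei of an unexposed pup. If separation is poor, improve permeabilization and click detection before considering more EdU. If it is good but litters are small, move toward 10 mg/kg.

6. Should a higher dose prove necessary, measure r in a pilot, entering lost litters as zero, and repeat the calculation.

The threshold is approximate and rests on limited evidence from single injections in rats assessed at birth. A full litter also does not prove that the labeled neurons are unharmed.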